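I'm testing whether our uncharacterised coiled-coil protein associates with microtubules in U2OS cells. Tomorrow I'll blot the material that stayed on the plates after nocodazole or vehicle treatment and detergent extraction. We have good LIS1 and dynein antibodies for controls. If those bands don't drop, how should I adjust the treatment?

Most people would add more nocodazole, but successful treatment can make those bands stronger. Dynein, LIS1, dynactin and BICD2 appear to shift onto the nuclear envelope, which remains on your plates. Each band therefore sums departures from microtubules and arrivals elsewhere. Set the dose by tubulin staining, use MAP4 or EML4 loss as your control, and keep dynein out of the normalisation. Your protein could relocate too, so image it alongside dynein, with and without drug, in both intact and extracted cells. Inspect the nuclear rim, as recruitment may differ between lines.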